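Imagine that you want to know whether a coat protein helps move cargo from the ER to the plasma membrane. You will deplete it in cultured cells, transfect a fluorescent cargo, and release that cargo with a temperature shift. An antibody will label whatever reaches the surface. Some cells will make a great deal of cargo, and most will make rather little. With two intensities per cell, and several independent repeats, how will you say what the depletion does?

Work out the effect separately at each level of cargo expression, and only then decide whether one number can represent it.

Here is why. An average speaks for the majority, and your majority is dim. When HeLa cells lose SEC23A, modest expressers of VSVG lose about a tenth of their transport, while high expressers lose nearly a third. Treat those sizes as rough, because the evidence is slim. Average everybody and you mainly see the smaller loss. Dismiss the bright cells as artifacts and you delete the larger one. For another cargo, cell type or coat subunit, we don't know whether this holds, which is why you check.

First, keep every healthy cell that contains cargo, right up to the brightest, and including those with nothing on the surface. Make sure your detector and your antibody staining are both short of saturation.

Second, take the background off both measurements, and divide surface by total. That is the cell's transport.

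Third, group the cells by total fluorescence, with identical boundaries in every condition. I can't give you standard values, because there aren't any. Choose them from your distribution before you compare treatments, and later move them to test your conclusion.

Fourth, compare depleted with control cells inside each group, across the repeats, checking that their expression really is alike. If you have too few bright cells, go back and image more.

You may be wondering why bright cells suffer more. Perhaps the remaining paralog, SEC23B, can handle only so much cargo. Perhaps those cells have more ER stress. Sorting by brightness won't tell you, so don't count on extra expression to expose a defect, and don't assume that a bright-cell defect applies at natural levels.

Finally, look across the groups. If the effect is flat over a well-sampled range and overall expression matches, pool. If it changes, report each group with its range.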